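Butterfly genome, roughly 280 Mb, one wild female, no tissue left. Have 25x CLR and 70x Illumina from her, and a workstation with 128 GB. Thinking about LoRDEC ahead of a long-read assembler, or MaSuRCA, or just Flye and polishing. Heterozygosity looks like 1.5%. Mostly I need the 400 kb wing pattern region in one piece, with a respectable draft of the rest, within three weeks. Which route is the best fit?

I would use Flye and polishing, because it fits in 128 GB and should show within a day or so whether your region is intact. Use all the uncorrected reads with --pacbio-raw and --genome-size 280m. Polish with Arrow if you have the subread BAMs, run purge_dups, then do two Illumina rounds with POLCA or Pilon. At 1.5% heterozygosity, expect an inflated initial assembly, and compare BUSCO before and after purging.

Locate the region before purging, using genes from a related butterfly, since its two haplotypes may assemble separately. Map the long reads back and check for continuous support. Wing pattern loci can carry inversions, so keep both versions if they differ.

MaSuRCA is the best alternative, and at only 25x CLR it may give better contiguity. Start it once Flye finishes, using untrimmed Illumina reads, and allow up to a week. Keep whichever assembly handles the region better. I would skip LoRDEC, since short-read correction can blur repeats and haplotypes. A separate correction step can also shorten contigs, depending on the data and assembler, so if you do try it, compare against the same assembler run on raw reads and then polished.

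If both Flye and MaSuRCA break the region, see whether a contig from one bridges the other's gap. Failing that, collect raw reads mapping to the region plus 100 kb on either side and let Canu correct and assemble them, using correctedErrorRate=0.105 for low coverage. Accept joins only where several raw reads span them.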